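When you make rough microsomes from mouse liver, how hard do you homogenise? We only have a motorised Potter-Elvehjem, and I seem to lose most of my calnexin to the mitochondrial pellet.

Your Potter is the right tool. Use five or six strokes at about 1,000 rpm on ice, with well-minced liver in 4 to 5 mL per gram of 0.25 M sucrose, 10 mM HEPES pH 7.4 and protease inhibitors. Aim for broken cells and intact nuclei under phase contrast.

Most likely, large ER fragments are sedimenting with the mitochondria. Clear at 1,000 g for 10 minutes, then spin at 8,000 g for 10 minutes, keeping the fluffy upper layer with the supernatant. Rehomogenise the pellet, respin and pool the supernatants before your sucrose step, since that wash often recovers a lot.

If you currently spin much harder or longer, that alone could explain the loss. The other suspect is aggregation, so omit calcium and keep magnesium to about 1 mM during homogenisation.

To tell these apart, blot equal proportions of each fraction for calnexin and a mitochondrial marker such as VDAC. Calnexin that washes out was trapped, whereas calnexin that stays calls for a few more strokes. Back off if VDAC rises in the microsomes.

Some loss is unavoidable, because liver rough ER wraps around mitochondria and calnexin is abundant at the contacts. If the microsomes are clean but scarce, start with more liver.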